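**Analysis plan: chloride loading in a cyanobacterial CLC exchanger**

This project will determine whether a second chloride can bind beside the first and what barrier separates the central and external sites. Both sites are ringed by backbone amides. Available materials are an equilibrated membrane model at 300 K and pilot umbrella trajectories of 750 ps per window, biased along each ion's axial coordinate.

Compute one chloride map per restrained rotamer of any slow site-lining residue, followed by its torsional profile at each fixed occupancy. Side chains remote from the ions can alter amide coordination, and leaving them unequilibrated can conceal stable double binding.

Pilot torsion traces will identify the target. The first candidate is χ1 of the phenylalanine corresponding to CLC-ec1 F357, although its role may not carry over.

Each map will use 0.5 Å spacing, 20 kcal/mol/Å² ion springs, a uniform dihedral restraint that just prevents flipping, and an independent WHAM solution.

Torsional profiles will cover the empty, central-only, external-only and doubly loaded pore, using 10° windows at 20 kcal/mol/rad², stiffened wherever barriers go unsampled. Runs begun in different rotamers must agree, and each occupancy should favor the rotamer that stabilizes it.

Maps will be reported individually, then merged as W(z) = −kT ln Σₛ pₛ exp{−[Wₛ(z) − Wₛ(z₀)]/kT}. Here pₛ is the population of rotamer s at reference ion positions z₀, and Wₛ is its map corrected for the restraint's within-basin bias. This standard merger is untested here, so it will be checked using a second reference.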